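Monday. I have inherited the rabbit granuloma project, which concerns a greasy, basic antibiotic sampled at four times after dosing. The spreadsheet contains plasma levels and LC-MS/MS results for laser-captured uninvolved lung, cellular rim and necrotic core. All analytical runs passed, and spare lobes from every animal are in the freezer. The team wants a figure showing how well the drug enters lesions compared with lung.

A quick bar chart could show the drug avoiding lesions when it actually concentrates there. Microdissection may under-recover severalfold more in one tissue than another. Passing runs don't reassure me, since neither the calibrators nor the internal standard ever sat on a slide.

So I need those spare lobes. I'll make homogenates of lung and of closely trimmed cellular lesions, matched by rabbit and time, and check stability in both.

With a time course, I can fit both sample types jointly for each tissue: dC/dt = k × (R × Cplasma − C). Here C is tissue concentration, k is the equilibration rate constant and R is the tissue-to-plasma coefficient. Homogenates are predicted by C and captured samples by f × C. I'll divide captured values by their own fitted recovery f, keeping its uncertainty.

Cores have no homogenate. I'll assume the cellular lesion factor and see whether plausible alternatives alter the story. Even the rim match is imperfect, as a rim isn't a whole lesion.

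Finally, I'll overlay both sample types before and after scaling. Leftover drift would argue against a constant f. The legend must identify what I scaled.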